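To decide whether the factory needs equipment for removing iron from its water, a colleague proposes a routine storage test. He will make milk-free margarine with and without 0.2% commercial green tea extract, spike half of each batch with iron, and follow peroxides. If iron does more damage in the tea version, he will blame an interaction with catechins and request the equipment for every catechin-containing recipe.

The purchase would rest on a confounded comparison. At this dose in milk-free margarine, a commercial tea extract lowers water-phase pH from almost 8 to around 4, which catechins alone cannot do. Iron is generally more soluble in acid, so a greater response need not implicate catechins. He should measure his own lot's pH in factory water at its working concentration, then add spiked and unspiked extract-free batches adjusted to that value. Base the equipment request on the iron response with and without extract at equal pH.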